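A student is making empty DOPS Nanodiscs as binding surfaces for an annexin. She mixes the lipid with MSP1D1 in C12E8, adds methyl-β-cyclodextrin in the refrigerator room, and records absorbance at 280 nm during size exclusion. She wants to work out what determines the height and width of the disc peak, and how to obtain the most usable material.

A disc peak reflects how well lipid and scaffold organised themselves while detergent was leaving. Cyclodextrin captures detergent quickly, so lipid exchange must also be quick. Cooling slows exchange even in fluid DOPS. It follows that cold assembly should leave fewer regular discs, giving a lower, broader peak. This mechanism is probable rather than proven, but the penalty is real, and waiting longer is no dependable remedy. She should therefore prewarm to 30 °C for 5 minutes, mix in one cyclodextrin per detergent molecule, incubate for 10–15 minutes, and only then chill.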